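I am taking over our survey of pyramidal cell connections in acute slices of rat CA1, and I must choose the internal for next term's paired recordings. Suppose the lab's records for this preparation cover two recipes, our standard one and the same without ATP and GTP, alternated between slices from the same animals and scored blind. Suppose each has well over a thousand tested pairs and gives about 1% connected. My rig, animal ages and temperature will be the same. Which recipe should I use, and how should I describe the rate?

I will keep the standard internal, with its ATP and GTP, and run the survey as usual.

A rate this low makes me think of acute rat CA3 slices. There, paired recording with standard solution misses most connections between pyramidal cells, finding them in under 1% of pairs against about 4% with both nucleotides omitted. Clean recordings and healthy disynaptic inhibition give no warning. If I were counting in CA3, I would drop both nucleotides and call the result a lower bound.

In another region, the way to decide is to compare solutions, and that is exactly what these records do. Alternating slices from the same animals keeps differences between rats from posing as a solution effect. Blind scoring keeps expectations out of the count. The samples are large enough to exclude a severalfold difference, and the rates match. Pipette nucleotides therefore do not account for our low rate. Removing them would risk rundown for no demonstrated gain.

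These are my steps.

1. I will make the usual internal, with 2 mM Mg-ATP and 0.4 mM Na2-GTP.
2. I will keep the slicing, ages and temperature unchanged, so that the comparison continues to apply.
3. For each pair, I will evoke spikes in one cell, average its partner's response, and then test the reverse direction.
4. I will score responses by our existing criteria and log every test, including the negative ones.
5. I will collect many hundreds of tests, since connections are rare, and divide the number detected by the number tested.
6. I will report that detection rate with the solution stated and the comparison alongside it, without applying any correction from CA3.

Matching rates do not prove that we detect every synapse, so I will describe what we detect without claiming a complete wiring count. The choice of solution is settled, and I can make up the standard batch.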